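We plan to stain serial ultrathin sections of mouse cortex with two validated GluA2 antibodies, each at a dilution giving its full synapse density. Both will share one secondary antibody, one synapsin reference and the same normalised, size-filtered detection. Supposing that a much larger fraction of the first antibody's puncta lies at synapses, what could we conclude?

Unequal dye performance is the obvious worry, but the secondary antibody is identical.

The score is a ratio, however, and ratios can mislead when either of their terms shifts for reasons outside the question. A plant hormone sensor's ratio, for example, can dip at the shoot tip's centre even without its hormone-responsive tag, for unknown reasons.

For the synaptic fraction to conceal a weak stain, dilution must strip away synaptic and other puncta together. The fraction then holds steady while most synapses can go undetected. Here both antibodies already give their full density, so there is no dilution loss to conceal.

Read the result as usual: the first antibody labels synapses more selectively and is the better choice. Density is the basis for choosing a dilution, and that choice is made. Rank the two by synaptic fraction, turning to density only for a tie.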